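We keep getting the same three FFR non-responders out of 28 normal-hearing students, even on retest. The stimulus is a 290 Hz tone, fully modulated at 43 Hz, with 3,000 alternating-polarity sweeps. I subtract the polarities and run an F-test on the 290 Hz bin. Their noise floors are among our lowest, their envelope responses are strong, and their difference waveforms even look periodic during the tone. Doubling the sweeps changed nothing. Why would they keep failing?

My best bet is that they do have an FFR, but its energy falls outside the one bin you test. Your stimulus contains 247, 290 and 333 Hz, and responses to all three survive polarity subtraction. The scalp FFR sums several generators with different delays, so in some people they can largely cancel at 290 Hz while leaving the sidebands intact. That would give a periodic difference waveform and a repeatable failure that more sweeps won't fix.

You can check with the data you have. Plot the full difference spectrum for these three beside a few responders, and look at 247 and 333 Hz. If there are clear peaks, score the response across all three frequencies, using a pooled F-test or separate tests at 0.05 divided by three. Apply that rule to all 28.

While you're there, check which bins your F-test uses as noise. If they extend 43 Hz either side, strong sidebands will inflate the denominator, so exclude them, along with any mains harmonic at 250 or 300 Hz. This is less likely if your low noise floors come from those same bins. Also use a steady-state window with a whole number of cycles at each tested frequency, or evaluate those exact frequencies, so that leakage doesn't cost you a marginal peak.

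If the periodicity turns out to be at 43 Hz or its multiples, the envelope response is leaking through the subtraction. Check that the two polarities have equal accepted sweep counts and matching acoustic levels.

To confirm cancellation, or if the spectra are unclear, retest the three with carriers about 30 to 40 Hz higher and lower. A response that reappears points to a local notch. A second, earlobe-to-earlobe channel also helps because it weights the generators differently. Include a run with the earphone tube clamped, since electrical stimulus artefact survives subtraction too. In the meantime, I wouldn't exclude them as non-responders.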